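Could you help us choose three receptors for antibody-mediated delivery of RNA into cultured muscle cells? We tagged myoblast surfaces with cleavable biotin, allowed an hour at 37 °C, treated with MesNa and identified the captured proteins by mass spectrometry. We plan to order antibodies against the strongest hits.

Hold the order, because abundant receptors can rank highly through unstripped surface biotin alone. First measure uptake beside labeled cells that were stripped without ever being warmed. If their signal is substantial relative to uptake, cover intact, stripped, quenched myoblasts with free streptavidin (25–50 µg/mL, 30 minutes, on ice) and wash five times before lysis. Process the cold control identically, subtract it from each peptide and then rank. Stripping results are mixed across labs, and blocking is little tested, so verify that it removes surface staining and spares internal staining.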